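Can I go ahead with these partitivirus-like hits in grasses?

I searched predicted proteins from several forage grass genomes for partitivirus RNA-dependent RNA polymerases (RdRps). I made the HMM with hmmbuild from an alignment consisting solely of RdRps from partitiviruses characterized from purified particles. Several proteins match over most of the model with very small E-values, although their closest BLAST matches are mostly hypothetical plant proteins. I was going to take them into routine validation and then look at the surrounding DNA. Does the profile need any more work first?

No, you can use it as it is. A profile needs rebuilding when its training alignment mixes RdRps with reverse transcriptase (RT) relatives, as has happened with Pfam's PF05919 and PF00680. Such a model learns both families, and you have to divide its alignment by phylogeny and score hits against each part. Your alignment contains only established viral RdRps, so there is no RT group to separate. Your strong matches are good candidates, and ordinary validation is the right next move.

1. Run the usual comparison against RTs, which are distant homologues of RdRps and common in grasses. Drop anything with a strong BLAST match to an RT or an RT-like PalmScan core.
2. Ask for two or more kinds of further support. You can use an RdRp core in PalmScan, a Foldseek bit score over 100 between the predicted structure and an RdRp, a BLASTP bit score over 50 to a known RdRp, an RdRp HMMER domain score over 50, or a branch length under 1.5 to the closest known RNA virus. These are rules of thumb, and they overlap with one another and with your original search.
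3. Put some RTs in your tree alongside the viral references, so that candidates have somewhere nonviral to fall.
4. Send known RTs and some partitivirus RdRps that you did not train on through the same workflow as controls. Note how many candidates remain after each filter.
5. Check for host DNA flanking each locus, ideally with reads spanning the junctions. That is what establishes that a copy is endogenous.

The hypothetical plant proteins in your BLAST results do not count against you. Some may be similar viral polymerases that nobody has labelled, so keep them out of your negative controls unless you have screened them.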